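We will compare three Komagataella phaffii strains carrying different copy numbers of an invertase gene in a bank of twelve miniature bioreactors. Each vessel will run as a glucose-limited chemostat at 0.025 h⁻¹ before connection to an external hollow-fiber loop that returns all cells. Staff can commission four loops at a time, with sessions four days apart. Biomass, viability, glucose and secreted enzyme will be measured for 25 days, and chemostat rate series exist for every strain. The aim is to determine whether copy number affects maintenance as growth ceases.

These data arise as a fixed glucose supply is shared among ever more cells, so each curve reflects how a culture adapts to deepening scarcity. That adaptation can depend on the length of the preceding chemostat, wherever the filter sits. With a common inoculation date, the last vessels would wait eight days longer than the first. A wait of about a week can nearly double maintenance and lower viability and biomass yield. Neither completed medium washout nor a small number of added generations rules this out.

**Timing.** Each session will include all three strains and have its own inoculation date, calculated backward from loop connection. Vessels will switch at about seven volume changes, with steady state confirmed. Our operating window will be 270 to 290 chemostat hours. Foreseeable delays will postpone inoculation.

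**Grouping.** Before examining outcomes, we will calculate volume changes as dilution rate multiplied by elapsed hours. Only vessels within the window will enter the primary comparison. Late vessels will be reported separately, with higher maintenance and lower viability provisionally expected.

**Estimation.** Maintenance, mS, will be fitted to each vessel's biomass accumulation through qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP refer to viable biomass, μ denotes growth rate, and YXS and YPS denote maximum biomass and product yields. Death will be estimated from serial viability measurements, since the loops also return dead cells.

**Verification.** For each strain, chemostat values of qS − qP/YPS will be regressed on μ in sliding sets of three dilution rates. Parameters from the stable range will predict accumulation. When death and production are negligible, the viable plateau equals perfusion rate times feed glucose concentration over mS, so doubling maintenance halves it. Shortfalls will prompt a review of chemostat duration, fiber leakage and feed delivery before attribution to copy number.

**Limits.** Support for the duration effect is confined to one producing strain and dilution rate, and our window is a practical choice. We will widen it only after replicated runs at two or more durations.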